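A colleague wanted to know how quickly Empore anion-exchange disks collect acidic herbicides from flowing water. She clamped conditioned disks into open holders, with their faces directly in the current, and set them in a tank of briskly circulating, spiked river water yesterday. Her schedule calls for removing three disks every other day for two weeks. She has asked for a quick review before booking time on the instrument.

Restart with a 0.2 µm polyethersulfone membrane over each disk, and calibrate that assembly. Uncovered disks collect herbicide faster, but in fast river water they can begin losing structural integrity after about a week. Her later disks may be difficult to handle or process at all, and cleaning up the extracts cannot repair that. Open holders suit presence-or-absence screening over one to four days. The evidence for this lifetime is narrow, so she can check it by leaving spares in her tank.

In the new run, she should renew the water before the samplers clear about 10% of it, measuring concentrations before and after. For each herbicide, she should fit accumulated mass to M(t) = M∞(1 − exp(−kt)) and calculate the half-time, ln(2)/k. The slope of mass against time up to that point, divided by the mean water concentration, is the sampling rate.

Even covered disks can get halfway to equilibrium in about six days. She should use points beyond a half-time only if they barely change the slope.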